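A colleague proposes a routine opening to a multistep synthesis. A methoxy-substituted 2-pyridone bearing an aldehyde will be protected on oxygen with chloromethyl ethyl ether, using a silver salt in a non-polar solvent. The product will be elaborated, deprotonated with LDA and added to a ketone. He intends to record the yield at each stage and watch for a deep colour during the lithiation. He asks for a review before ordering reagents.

The protection step should be revised. Silver in a non-polar solvent is a sound default for ordinary alkyl halides, but it can deliver the wrong isomer with this chloromethyl ether. On 4-formyl-3,6-dimethoxy-2-pyridone, silver carbonate in benzene produces the N-protected compound alone, and adding diisopropylethylamine (DIPEA) to that mixture does not alter the outcome.

The mistake can stay hidden until the coupling. Once that ring is joined to a quinoline through a methylene, the O-isomer adds to a Mannich base ketone in about 60% yield, while the N-isomer fails. Colour is no safeguard, as the N-isomer appears to turn the usual wine-purple too.

Solvent is what reverses the selectivity. With DIPEA as the only base, nitrogen is favoured almost completely in benzene and about 4:1 in dichloromethane, but oxygen is favoured about 4:1 in DMF. These preferences belong to that aldehyde and its derivatives. For a similar pyridone, DMF is the place to begin, with the structure checked before scale-up.

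The revised plan should read as follows.

1. Prepare a roughly 0.3 M solution of a small portion of the pyridone in DMF, omitting silver.
2. Introduce 2 equivalents of DIPEA and then 3 equivalents of chloromethyl ethyl ether, under containment suitable for a volatile carcinogen.
3. Stir for 3 hours at ambient temperature and work up.
4. Separate the isomers on silica with 9:1 hexanes/ethyl acetate. For the dimethoxy aldehyde, expect around 70% of the O-ether.
5. Assign the products by carbon NMR or HSQC. The linking methylene lies near 91 ppm when bound to oxygen and is expected at 71–78 ppm when bound to nitrogen.
6. Scale up and elaborate the confirmed O-isomer.

He should order DIPEA and DMF, and take only O-protected material into the lithiation.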